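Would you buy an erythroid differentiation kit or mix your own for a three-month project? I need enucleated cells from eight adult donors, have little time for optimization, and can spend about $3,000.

I'd mix my own from a published three-phase protocol. Many erythroid kits are designed for expansion and don't promise enucleation, and eight donors could exhaust your budget.

Use IMDM with 3% AB serum, 2% human plasma, 10 µg/mL insulin, 3 U/mL heparin, 200 µg/mL holo-transferrin and 3 U/mL EPO. Add 10 ng/mL SCF and 1 ng/mL IL-3 for days 0 to 7, then SCF without IL-3 until day 11. After that, wash out the SCF, raise transferrin to 500 to 1,000 µg/mL, and harvest around days 18 to 21. Keep cells at 1 to 5 × 10⁵/mL early and about 1 × 10⁶/mL late. Enucleation of 20 to 60% is a reasonable expectation, varying by donor and harvest day.

Allow roughly $1,500 to $2,000 for reagents at small scale, buying one lot of each. Price the cells first, because eight commercial CD34 vials could exceed $3,000 alone. Isolating them from leukocyte cones or buffy coats is usually cheaper, even with beads.

Pilot two donors while freezing the rest, then run two batches of three. IMDM can limit enucleation, so on day 11 move half of each pilot into human plasma-like medium (HPLM) with 2% AB serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. Refresh it three and six days later and harvest around day 19. It's less established, so adopt it if it gives more reticulocytes per cell seeded. Measure enucleation with CD235a and Hoechst, and use a leukocyte filter if you need pure reticulocytes.

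A kit is the better choice if your cells are free, you need small numbers, and the supplier can show enucleation data from adult donors.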